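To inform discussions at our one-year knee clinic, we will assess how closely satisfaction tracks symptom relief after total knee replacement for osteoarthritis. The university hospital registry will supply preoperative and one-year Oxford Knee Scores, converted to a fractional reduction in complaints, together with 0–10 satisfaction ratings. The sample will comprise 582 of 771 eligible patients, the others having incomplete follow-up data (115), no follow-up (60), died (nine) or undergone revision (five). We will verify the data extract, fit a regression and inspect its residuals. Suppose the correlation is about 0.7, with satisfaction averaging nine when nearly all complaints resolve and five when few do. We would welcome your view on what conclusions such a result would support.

The detail that draws attention is that 189 of 771 eligible patients, about a quarter, are missing. Those analysed might have been younger or healthier before surgery, which could matter when estimating average benefit or overall satisfaction.

Here, however, the question is how satisfaction relates to relief. A somewhat healthier sample could shift both averages without much altering that relationship. To overturn a correlation of 0.7, the missing patients would need to behave very differently, with many pleased despite little relief or unhappy despite near-complete relief. Modest differences in age or health give no reason to expect that. Most omissions reflect missing follow-up data, and the 14 deaths and revisions are under two percent of the cohort. The exclusions should be reported, but are unlikely to change the conclusion.

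The result would support a strong association between proportional symptom relief and satisfaction at one year. With 582 patients, the 95% confidence interval for the correlation would be roughly 0.66–0.74. Relief would account for about half the variation in satisfaction, leaving room for individuals to sit well above or below the fitted line.

In clinic, you could reasonably explain that patients whose complaints have almost disappeared rate their satisfaction around nine out of ten, while those with little improvement average about five. Symptom relief is a good guide to satisfaction, and it remains worth asking each patient about both.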